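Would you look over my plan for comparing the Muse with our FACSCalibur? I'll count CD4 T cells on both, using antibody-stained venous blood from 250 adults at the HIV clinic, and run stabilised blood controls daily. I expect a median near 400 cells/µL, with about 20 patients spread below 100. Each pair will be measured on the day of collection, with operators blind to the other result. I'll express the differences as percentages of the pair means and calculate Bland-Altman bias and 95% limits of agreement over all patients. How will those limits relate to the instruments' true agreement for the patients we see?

A single pair of percentage limits assumes that percentage scatter is roughly constant across the range. That is reasonable at moderate and high CD4 counts, where pipetting and other proportional errors dominate. At low counts, fewer events are counted and a few miscategorised cells matter more. A difference of 8 cells/µL is 2% at 400, but 40% at 20.

The question is whether 20 patients out of 250 can shift the result. As a rough illustration, suppose the differences have a standard deviation of 7% in the other 230. If the low group has a standard deviation of 15%, the pooled value is about 8%, a small change. At 25 to 30%, it becomes about 10 to 11%, widening the limits from ±14% to around ±20%. Since these patients are spread below 100, several will probably have very low counts, making appreciable widening plausible. Squaring the differences gives those few pairs considerable weight. Daily controls and same-day testing cannot remove this effect.

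The pooled limits will therefore probably be too wide for most patients and too narrow for those below 100. They may still enclose roughly 95% of all pairs, but will describe neither group properly. Plot the differences against the means, then report percentage limits above 100 and absolute limits in cells/µL below it, noting that the latter will be imprecise with 20 patients. Alternatively, model the limits as a function of count. Agreement around the 200 cells/µL decision threshold also deserves separate reporting.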